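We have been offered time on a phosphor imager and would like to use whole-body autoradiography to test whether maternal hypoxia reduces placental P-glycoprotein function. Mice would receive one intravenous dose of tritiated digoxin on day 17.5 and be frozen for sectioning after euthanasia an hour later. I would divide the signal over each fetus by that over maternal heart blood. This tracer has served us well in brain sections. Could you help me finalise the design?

The tracer is the most important thing to replace. In the mouse placenta, drug passes through two syncytial sheets, with P-gp at their interface. Gap junctions bridge that interface, and digoxin, being slender and slow to cross lipid, seems to use them to evade the pump. Imaging cannot recover an effect that the molecule hardly experiences, and success in brain says little about this barrier.

1. **Switch to paclitaxel.** It permeates membranes well, and its narrowest projection is about 1.6 nm, compared with roughly 1.4 nm for the pore and 1.3 nm for digoxin.

2. **Work out the likely contrast.** The fold rise is R/[1 + a(R − 1)], where R is the steady-state plasma effect of knockout and a is the activity left. If hypoxia removes half, expect an increase of about three quarters with paclitaxel and only a sixth with digoxin.

3. **Replace the injection with an infusion.** Try 3 µg/h under the skin for 48 hours and confirm a plateau. A one-hour image largely reports transfer rate.

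4. **Collect plasma from companion dams and their fetuses.** Whole-fetus signal also reflects the fetus's own P-gp, and radioactivity includes metabolites. Measure parent drug down to 0.2 ng/mL, and use the images to show its distribution.

5. **Measure binding under both oxygen conditions.** Use equilibrium dialysis, then multiply the plasma ratio by fetal over maternal unbound fraction. This factor is normally near three at your stage. Time matings closely, because fetal albumin is climbing steeply.

6. **Tie any change to P-gp.** Add knockout or inhibitor groups and quantify labyrinth MDR1A and MDR1B. A low unbound ratio alone could reflect other transporters.

The size rule rests on limited evidence, and the junctional route is inferred. Your knockout or inhibitor group will show whether the setup has enough range before you commit the main cohort.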